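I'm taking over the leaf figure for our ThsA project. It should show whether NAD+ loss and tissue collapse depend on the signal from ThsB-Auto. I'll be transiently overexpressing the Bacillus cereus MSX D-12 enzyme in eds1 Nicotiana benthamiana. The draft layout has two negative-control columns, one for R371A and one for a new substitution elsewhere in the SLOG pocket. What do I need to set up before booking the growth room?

The control columns need changing first. In these leaves R371A depletes more NAD+ than unstimulated wild type with no ThsB around, and it kills tissue in about five days. Swapping in E403A, K388A or K388E won't help, since they also have excess activity. The SLOG domain probably holds the NADase in check, so I'll treat the new substitution as a possible gain of function until I've compared it with wild type alone in our plants.

I need plants that are 4 to 5 weeks old. I'll induce Agrobacterium for about 3 hours in 10 mM MES (pH 5.60), 10 mM MgCl2 and 100 μM acetosyringone. Separate patches will get the new mutant, wild type, catalytically dead N112A, empty vector and SARM1-TIR as the positive control, at OD600 0.80 with p19 included at 0.05.

For signal dependence, I'll mix partners at 0.40 each: wild type with ThsB-Auto, wild type with inactive ThsB-Auto E85Q, and N112A with ThsB-Auto.

At 40 hours I'll freeze and homogenize three 6-mm discs per sample, add 300 μl cold lysis buffer, and spin at 5000 rpm for 5 minutes at 4°C. Then I'll dilute 1:3 and assay NAD+. Death gets scored on days 5 to 6, and the whole comparison runs at least three times.

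Wild type alone lowers NAD+ mildly. If the new mutant goes below that, it is out as a control. Otherwise, I'll call it signal-blind only once I see that it accumulates and ignores ThsB-Auto.

The figure needn't wait for that verdict. Of my three mixtures, only the fully functional pair should kill, showing that both catalytic activities are required without establishing where the signal binds. I'll book three batches of plants and relabel the control columns "N112A + ThsB-Auto" and "wild type + ThsB-Auto E85Q."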